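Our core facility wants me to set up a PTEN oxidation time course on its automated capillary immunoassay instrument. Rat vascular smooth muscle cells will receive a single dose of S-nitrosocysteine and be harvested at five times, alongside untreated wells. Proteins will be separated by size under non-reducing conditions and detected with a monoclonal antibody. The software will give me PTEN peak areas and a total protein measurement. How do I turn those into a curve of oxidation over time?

The tempting calculation is oxidized peak area divided by all PTEN peak area. That assumes both forms give equal signal. On conventional blots of rat aortic smooth muscle cells given this compound, one rabbit monoclonal detects oxidized PTEN poorly, and the ratio reads low. The cause might be a masked epitope, or complexes that smear or transfer badly. Since that is unsettled, I cannot assume that dropping the transfer step cures it. Nor is the problem established in capillaries, so I need my own check.

First, I will divide every SDS lysate, including untreated ones, three ways: no reductant, 20 mM DTT and 20 mM ascorbate. They will shake for 30 minutes at 25°C. If I alkylate at harvest, the excess must come out beforehand. If I don't, I cannot claim that the bond formed inside the cells.

Second, I will quench with non-reducing sample buffer containing 100 mM maleimide. This is a blot recipe, so I must confirm that the instrument tolerates it.

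Third, I will run equal loads together, inspect each entire trace and normalize to total protein. Summed PTEN area is unsuitable because it drops whenever a form escapes detection.

Fourth, I will see whether DTT returns each time point to the control level. If not, I need to look for protein loss, irreversible oxidation or incomplete reduction. Recovery with DTT but not ascorbate would point to a disulfide, once I have shown that my ascorbate treatment reduces a known S-nitrosothiol.

The deciding comparison is between the summed peaks without reductant and the matching DTT signal. Agreement at every time means I keep the area ratio. A shortfall that DTT repairs means I plot 1 − (treated reduced peak/untreated reduced peak), using the no-reductant samples, and call it an index of oxidation rather than a calibrated fraction.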